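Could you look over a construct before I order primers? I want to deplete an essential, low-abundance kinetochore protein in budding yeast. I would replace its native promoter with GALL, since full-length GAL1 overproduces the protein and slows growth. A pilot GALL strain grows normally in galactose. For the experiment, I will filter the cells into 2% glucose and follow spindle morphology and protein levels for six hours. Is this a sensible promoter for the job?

Yes, keep GALL. It causes trouble when a gene must stay silent in raffinose. There, repression rests on Gal80, and GALL leaks more than full-length GAL1, probably because its truncation breaks a pair of adjacent Gal4 sites. Your off state is in glucose, which adds repression through Mig1 and masks that difference. You also want low expression in the on state, which GALL provides. Verify the integration, grow the cells in galactose, shift them to glucose, and use your protein time course to decide when depletion is sufficient for scoring spindles.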